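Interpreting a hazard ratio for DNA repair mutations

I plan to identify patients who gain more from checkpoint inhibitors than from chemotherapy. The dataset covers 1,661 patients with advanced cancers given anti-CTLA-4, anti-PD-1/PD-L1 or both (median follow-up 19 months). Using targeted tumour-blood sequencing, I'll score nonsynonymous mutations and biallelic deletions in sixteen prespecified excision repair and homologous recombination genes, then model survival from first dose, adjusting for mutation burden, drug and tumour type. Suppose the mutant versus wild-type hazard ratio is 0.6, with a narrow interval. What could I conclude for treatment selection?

Your hazard ratio compares mutant with wild-type patients on checkpoint inhibitors, whereas treatment selection depends on how that ratio compares with the same one on chemotherapy. Everyone in your dataset received immunotherapy, so the second number is missing.

That matters if these mutations also accompany longer survival on other treatment. As a rough illustration, suppose wild-type patients have median survivals of 15 months on immunotherapy and 12 on chemotherapy. With constant hazards, your 0.6 puts mutant patients at 25 months on immunotherapy. If their ratio on chemotherapy is 1, they would live 12 months on it and gain much more from immunotherapy. If it is 0.6, they would live 20 months, and their relative benefit is the same as everyone else's. If it is 0.4, they would live 30 months, making chemotherapy better. All three cases produce identical data in your cohort.

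Effects that large are plausible, because homologous recombination and nucleotide excision repair defects sensitise tumours to platinum. Adjusting for mutation burden, drug and tumour type cannot recover the missing comparison, however narrow the interval.

You could conclude that the mutations are associated with about 40% lower adjusted hazard of death among checkpoint-treated patients, but not that carriers should receive immunotherapy in preference to chemotherapy. For that, test a treatment-by-mutation interaction, ideally in sequenced randomised trial patients, or otherwise using a chemotherapy cohort comparable in tumour type, stage and treatment line, timed from first dose and with platinum examined separately.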